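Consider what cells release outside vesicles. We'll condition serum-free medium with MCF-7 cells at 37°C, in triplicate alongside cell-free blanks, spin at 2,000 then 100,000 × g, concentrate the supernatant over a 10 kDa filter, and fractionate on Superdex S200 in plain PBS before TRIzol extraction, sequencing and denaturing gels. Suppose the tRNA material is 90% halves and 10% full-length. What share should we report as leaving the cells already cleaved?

The 90% describes RNA at the end of the procedure, so it represents release only if little changes along the way. Serum-free medium is not ribonuclease-free once cells have conditioned it, because cells release their own enzymes, including RNase A family members. Unprotected tRNA can be cut at its anticodon loop within roughly minutes to hours, while conditioning and processing take hours. The 10 kDa filter also retains much of the nuclease, concentrating it with its substrate. Some halves resist further digestion and accumulate while other fragments disappear. These effects are large enough to give 90% halves even if every tRNA left the cells intact. Cell-free blanks contain neither the cellular RNA nor the enzymes, so they cannot reveal this.

A second problem is that a nicked tRNA can remain base-paired and elute from S200 like an intact molecule. TRIzol and denaturing gels then separate its strands, so some apparent halves may never have been free fragments in the medium.

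No share can therefore be reported as leaving the cells already cleaved. The defensible statement is that halves make up 90% of the recovered non-vesicular tRNA material after denaturation, with much of the cleavage probably occurring after release. Estimating the released share requires ribonuclease inhibitor from the start of conditioning, progressively shorter collections, and a labelled intact tRNA spike to track cleavage outside cells. Comparing native and denaturing northern blots of unextracted fractions would identify nicked molecules. With that protection, the profile should shift substantially towards full-length tRNA.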